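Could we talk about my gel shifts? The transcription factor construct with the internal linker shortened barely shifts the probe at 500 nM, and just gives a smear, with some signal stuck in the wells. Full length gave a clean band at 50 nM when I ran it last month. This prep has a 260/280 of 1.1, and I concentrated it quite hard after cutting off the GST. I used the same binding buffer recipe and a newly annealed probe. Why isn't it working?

Your protein has probably aggregated after GST removal and hard concentration, which would explain the smear and stuck wells. The 260/280 of 1.1 also suggests bound nucleic acid, which competes with probe and inflates your concentration estimate.

Spin an aliquot hard for 15 minutes, measure the supernatant by Bradford, and titrate 10 to 1000 nM beside full length and probe alone. If full length also fails, reanneal the probe and remake the buffer.

Otherwise, repurify with nuclease, a 1 M salt wash, heparin and gel filtration, aiming for a ratio near 0.6. Keep it dilute in 300 mM salt and 10% glycerol.

If clean, unaggregated protein still binds weakly, the linker is probably too short to position the domains, so try an intermediate length.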